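When you choose a secreted protein design for a recombinant poxvirus by transfecting plasmids into infected cells, the ranking can reverse in the finished viruses. Building only the screen winner can then leave you with the weaker virus.

This happens with surfactant protein D (SP-D) fusions to CD40L, expressed from Copenhagen vaccinia in HeLa cells. In the screen, designs with the 12-repeat collagen segment G79–P114 are more active than a collagen-free design with a linker, at similar expression. As recombinant viruses, they give much less active supernatant than the collagen-free design, because they yield less protein.

Why they yield less is unsettled. One possible explanation is that moving the gene into the genome confines expression to viral factories, where collagen domains may be made poorly. Another is that these viruses grow or spread less well. That would matter in recombinant infections at a multiplicity of infection (MOI) of 0.1, but stay hidden in a screen using one shared virus at MOI 1. The settings also differ in seeding, medium volume and lipofection.

Whatever the cause, compare the viruses themselves:

1. Build the collagen-free linker virus alongside the screen winner. Join a signal peptide, human SP-D A21–S45 and D223–E252, a (GGGS)3 linker and the CD40L ectodomain, in that order. This avoids the low yield of the 12-repeat designs without curing it.
2. Infect identically seeded cells at MOI 0.1. At 48 hours, compare supernatant activity and measure secreted protein by immunoblot.
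3. To tell poor production from poor growth, run the viruses at MOI 0.1 and 1 beside a matched plasmid screen, and measure virus yield too. Less protein at both MOIs despite equal virus yield points to poor production, though not specifically to viral factories. A reversal only at low MOI, or with lower virus yield, points to dose or spread.

The reversal applies to this collagen segment under the pH5R promoter at the thymidine kinase locus. An anti-PDL1 single-domain antibody fused to CD40L, by contrast, keeps its activity when expressed from a virus. Don't assume that the collagen-free advantage carries over to other segments, fusion partners, vectors or cells, or to animals. In those cases, check by comparing the winner with one structurally different runner-up as viruses.

The screen is still enough to show that a design can bind and activate its receptor, and its ranking is the right one if you will produce the protein by the same infection and transfection method. But when the product is a virus and a collagen-containing SP-D fusion wins the screen, build the collagen-free linker virus too, and choose by the recombinants' output.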